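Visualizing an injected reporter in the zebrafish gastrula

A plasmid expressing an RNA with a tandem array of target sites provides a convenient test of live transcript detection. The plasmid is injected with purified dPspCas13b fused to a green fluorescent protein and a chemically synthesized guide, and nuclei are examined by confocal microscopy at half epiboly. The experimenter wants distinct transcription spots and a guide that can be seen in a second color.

Most people would first copy a Cas9 guide, protecting both termini and adding dye wherever synthesis is easiest. That design treats the termini as equivalent. In a PspCas13b guide, however, the 3′ terminus belongs to the direct repeat, the protein's recognition element, and a Cy3 attached there can leave the reporter entirely unlabeled. The same dye at the 5′ spacer terminus generally gives better signal-to-noise than no modification.

The correct specification is thus a 5′ Cy3, followed by the spacer, followed by an unmodified repeat with a free 3′ hydroxyl. Three 2′-O-methyl phosphorothioate residues at the spacer tip are optional, and suffice when no color is needed. Introduce the dye as the final phosphoramidite, deprotect mildly, and purify by HPLC.

Deliver about 1 nL per one-cell embryo, containing 8.4 µM guide preassembled with 5.6 µM protein, plus plasmid at 50 ng/µL. Judge success by green nuclear puncta, excluding nucleoli, and validate them by single-molecule FISH. Few repeat modifications have been examined, so every new design needs unmodified and non-targeting guides beside it.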